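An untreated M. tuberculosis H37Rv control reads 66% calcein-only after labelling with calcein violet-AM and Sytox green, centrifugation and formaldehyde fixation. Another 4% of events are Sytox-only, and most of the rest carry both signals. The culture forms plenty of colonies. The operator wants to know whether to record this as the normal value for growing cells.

**This value is too low for exponential growth.** Expect roughly 90–95% calcein-only, with 0–5% Sytox-only. Poor dye entry and fixative damage are unlikely explanations, because calcein loads efficiently and the staining survives formaldehyde.

**The gate may be splitting the live cluster.** Look for a single population crossing the Sytox line, especially if that line came from unstained cells. Keep the unstained calcein threshold, but redraw the Sytox limit to surround all of the live cluster in a young, untreated sample containing both dyes. Use single stains to rule out spillover and heat-killed cells to position the dead gate.

**The culture may be old.** Expect only about three-quarters of cells to be calcein-only at one week, and nearer 60% several days later. Most of the others turn double-positive, while Sytox-only events stay scarce and colony counts stay high. Repeat with an exponential subculture, and do not widen the gate to absorb this real shift.

**Local conditions may differ.** The benchmark derives from one laboratory's chemostat-derived cultures. Verify it with fresh cells if your medium differs or the culture clumps.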